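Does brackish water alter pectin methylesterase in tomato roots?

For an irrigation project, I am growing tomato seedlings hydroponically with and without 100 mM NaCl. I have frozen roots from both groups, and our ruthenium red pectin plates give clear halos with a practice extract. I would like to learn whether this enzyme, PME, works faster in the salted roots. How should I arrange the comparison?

Best answer: The usual layout puts both groups' extracts on identical plates, but this erases the ionic difference you care about. In Arabidopsis, salt appears to stimulate existing PME rather than increase its amount. Tomato may differ, so test it. Extract in 500 mM KCl without NaCl, and divide each extract equally between plain gels and gels supplemented with 100 mM NaCl, including boiled controls. Bigger halos with salt indicate direct activation. Then dot-blot root wall pectin with the 2F4 antibody to see whether salted plants actually contain more de-esterified pectin.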